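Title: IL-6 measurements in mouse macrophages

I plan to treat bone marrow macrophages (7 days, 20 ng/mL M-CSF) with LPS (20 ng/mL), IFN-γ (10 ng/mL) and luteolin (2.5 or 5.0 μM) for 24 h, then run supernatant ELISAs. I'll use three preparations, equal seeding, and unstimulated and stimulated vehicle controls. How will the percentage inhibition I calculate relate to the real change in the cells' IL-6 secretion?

If your percentage turned out to be misleading despite good vehicle controls, the likeliest hidden step would be cell loss during treatment. Equal seeding fixes only the starting number, and neither control shows how cells tolerate luteolin on top of LPS and IFN-γ. However, for toxicity alone to produce 40% inhibition, roughly 40% of the secreting capacity would have to be lost early, since much of the IL-6 accumulates well before 24 hours. Luteolin toxicity in macrophages is generally a concern at tens of micromolar. At 2.5 to 5 μM in ordinary serum-containing medium, damage on that scale is unlikely. A cell count or LDH reading at harvest would document this.

The other possibility is that luteolin carried over in the supernatant interferes with the ELISA, which vehicle wells could not reveal. Flavonoids can interfere with peroxidase chemistry, but in a standard sandwich assay the sample is washed away before the enzyme is added. These strongly stimulated supernatants will also need considerable dilution to fall within the standard curve, leaving submicromolar luteolin during capture. That is very unlikely to disturb antibody binding appreciably.

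Your calculated inhibition should therefore track the real reduction in IL-6 secreted over 24 hours, within ordinary assay error. For each preparation, use dilution-corrected concentrations to calculate 100 × (stimulated vehicle − luteolin treated) / (stimulated vehicle − unstimulated vehicle), and then summarise the three values at each dose. Unstimulated IL-6 should be close to zero, so that correction will be small, and a reading of 40% inhibition can be taken to mean that the cells released about 40% less IL-6 over the treatment period.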